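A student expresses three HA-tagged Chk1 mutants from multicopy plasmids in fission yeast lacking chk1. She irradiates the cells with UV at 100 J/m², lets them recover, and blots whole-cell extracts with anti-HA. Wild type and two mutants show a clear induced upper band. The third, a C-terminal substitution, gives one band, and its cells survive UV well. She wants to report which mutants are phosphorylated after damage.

**1. Does the third mutant work without being phosphorylated?**

These data cannot show that. Multicopy expression lowers the fraction of Chk1 that shifts, and a mutation can take it below detection even while wild type shifts in the next lane. Weak phosphorylation can accompany normal survival, so she should suspect the assay's sensitivity. The other two mutants are positive.

**2. What experiment should come next?**

She should prepare extracts with phosphatase inhibitors from untreated and irradiated cultures of this mutant, wild type, S345A and empty vector. She rotates 10 mg of each extract's protein with mouse anti-HA for an hour at 4°C, then with protein A beads for another hour. After three washes, she boils the beads in 120 µL of 2× Laemmli buffer and blots two 55 µL portions, one for phospho-S345 and one with rabbit anti-HA.

**3. How should she read those blots?**

A reproducible UV-induced phospho-S345 band is positive, however faint. Without one, she can report "no detectable S345 phosphorylation," provided that wild type responds, the negative controls are blank, and HA recovery resembles wild type. Poor recovery leaves the question open.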